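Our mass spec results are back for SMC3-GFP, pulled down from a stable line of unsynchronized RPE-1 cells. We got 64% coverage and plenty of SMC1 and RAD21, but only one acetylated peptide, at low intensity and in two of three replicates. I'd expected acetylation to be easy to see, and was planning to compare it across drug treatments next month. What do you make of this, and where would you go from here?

Your pulldown is working, and weak acetylation is plausible here, but the measurement isn't ready for comparing drugs. SMC3 is acetylated mainly at K105 and K106, on a fraction of chromatin-bound cohesin, with levels rising in S phase. First check whether your peptide covers those sites.

These are the likely limitations, in order:

- You may be recovering mostly soluble, unacetylated cohesin. Digest the lysate with Benzonase (about 250 U/ml, with 2 mM magnesium chloride, for an hour at 4°C), then bring NaCl to 300 mM before clearing.
- Many of your cells are in G1. Keep them subconfluent, or harvest about four hours after release from a 24 hour block in 2 mM thymidine.
- Discovery runs sample weak peptides inconsistently. Ask for targeted PRM, and search with at least three missed cleavages, since acetylation blocks trypsin.
- A terminal tag can reduce a protein's acetylation even when the fusion joins its complex. SMC3 may tolerate GFP, but recovering SMC1 and RAD21 doesn't establish that.
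- HDAC8 may remove the mark after lysis. Add 10 to 25 µM PCI-34051 to your buffers.

The quickest test is a blot with an acetyl-SMC3 K105/K106 antibody on your usual lysate, discarded pellet and IP, alongside total SMC3. Signal concentrated in the pellet points to extraction, while a strong IP signal points to MS detection. In the lysate and pellet, compare acetyl signal relative to total for the tagged and endogenous bands. If only endogenous SMC3 is well acetylated, suspect the fusion and pull down untagged SMC3 from parental cells with an SMC1 or RAD21 antibody instead, since even a small tag might interfere.

For next month, I'd use that blot on whole-cell SDS lysates, reading the endogenous band, with three biological replicates normalized to total SMC3. Use PRM if you need other sites or finer quantification, and order heavy peptide standards now. Collect EdU profiles for every treatment, because a drug that shifts the cell cycle can change acetylation indirectly.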